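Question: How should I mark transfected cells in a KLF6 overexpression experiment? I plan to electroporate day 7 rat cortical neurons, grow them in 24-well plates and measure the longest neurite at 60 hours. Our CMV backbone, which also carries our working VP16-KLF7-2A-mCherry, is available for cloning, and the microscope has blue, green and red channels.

Best answer: With a relative's construct on the shelf, it's tempting to swap the insert and inherit the label. But a label encoded in the same reading frame can change the product you're testing, and one family member's tolerance doesn't guarantee another's. If KLF6 were weakened, you'd see red neurons of nearly ordinary length and blame the gene.

That is a real risk here. KLF6-2A-mCherry can lose most of KLF6's effect on neurite growth, even though VP16-KLF7 works in that arrangement. The evidence is limited, and nobody knows the reason.

Clone wildtype KLF6, untagged and with its stop codon, into your CMV backbone, and make a matching EBFP control. Mix four parts of either with one part of a separate EGFP plasmid, keeping total DNA equal. Expect over 90% co-expression, but stain to confirm that green cells have elevated KLF6, and adjust the ratio if too few do.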